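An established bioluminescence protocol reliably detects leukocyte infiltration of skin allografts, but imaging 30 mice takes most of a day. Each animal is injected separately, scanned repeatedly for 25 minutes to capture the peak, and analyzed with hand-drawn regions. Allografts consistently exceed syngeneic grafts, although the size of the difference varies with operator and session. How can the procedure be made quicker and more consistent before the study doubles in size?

Image five mice at once, at a fixed time after injection, and analyze them with standard regions. At 15 to 20 minutes per group, 60 mice should take three to four hours.

- Use your existing curves to choose a window where both graft types are near peak, often 10 to 20 minutes.
- Give 150 mg/kg luciferin from one lot, injecting each group within a minute. Subcutaneous dosing avoids missed IP injections but needs a new curve.
- Mix graft types in each run, with dividers and consistent anesthesia, warming and positioning.
- Measure background-subtracted total flux in fixed-size regions, blinded to group. If the host's own leukocytes carry the reporter, tissue background can shift between sessions, so check whether dividing by ungrafted skin in the same image reduces scatter.

First, have two operators reanalyze a few old sessions this way to confirm that group separation holds. If peak times vary too much, average three exposures across the window.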